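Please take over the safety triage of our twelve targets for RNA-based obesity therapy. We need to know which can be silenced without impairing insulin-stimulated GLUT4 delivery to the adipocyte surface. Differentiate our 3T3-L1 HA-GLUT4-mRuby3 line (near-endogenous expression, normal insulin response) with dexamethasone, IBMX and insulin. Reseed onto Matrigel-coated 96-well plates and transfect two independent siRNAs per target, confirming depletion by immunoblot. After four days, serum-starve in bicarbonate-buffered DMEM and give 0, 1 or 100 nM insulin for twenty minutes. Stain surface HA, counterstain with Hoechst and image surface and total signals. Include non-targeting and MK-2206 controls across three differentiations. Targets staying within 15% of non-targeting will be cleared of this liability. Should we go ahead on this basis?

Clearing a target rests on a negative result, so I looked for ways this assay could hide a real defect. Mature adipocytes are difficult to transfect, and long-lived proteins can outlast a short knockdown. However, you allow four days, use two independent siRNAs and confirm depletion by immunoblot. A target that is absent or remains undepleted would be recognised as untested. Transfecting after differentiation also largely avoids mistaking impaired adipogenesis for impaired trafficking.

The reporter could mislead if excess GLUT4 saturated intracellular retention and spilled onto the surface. Your normal insulin response argues against gross overflow, but clearance requires something more. Would a knockdown that impairs native GLUT4 delivery also impair this construct? Near-endogenous expression on top of the native protein means about twice the usual transporter. The tags may change which sorting factors it relies on, and a transgene promoter would not follow changes in native transcription. Dividing surface by total signal could also hide a shrinking pool. Any of these could leave the reporter looking normal while less native GLUT4 reached the surface.

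The controls do not cover that possibility. MK-2206 acutely blocks a signal that both forms need, which says little about four days without a trafficking protein. Immunoblots prove depletion, and three differentiations would simply reproduce an insensitive readout. How often this would happen is uncertain, but the error would be to declare a harmful target safe.

I would not clear targets on this basis. Run the twelve knockdowns in parental 3T3-L1 adipocytes at 0, 1 and 100 nM insulin, and stain endogenous surface GLUT4 with an antibody against its extracellular face. Include a GLUT4 knockdown to confirm that the staining is specific, and apply your 15% margin to that measurement.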